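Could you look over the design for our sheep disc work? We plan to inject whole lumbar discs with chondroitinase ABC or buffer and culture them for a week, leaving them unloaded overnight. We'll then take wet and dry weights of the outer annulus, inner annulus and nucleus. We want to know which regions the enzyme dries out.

Add an uncultured day 0 disc from every sheep. In bovine papain cultures, control outer annulus can swell, so treated tissue looks dry despite remaining near fresh values. Findings vary across labs, and your species and enzyme differ, so check whether your buffer controls gain water, using about five animals.

Weigh each region immediately, freeze-dry to constant mass, and compute water (%) = 100 × (wet − dry)/wet. Report enzyme discs against both buffer and fresh discs, matched by sheep. Conclude that a region has dried out only if it ends below its fresh value.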